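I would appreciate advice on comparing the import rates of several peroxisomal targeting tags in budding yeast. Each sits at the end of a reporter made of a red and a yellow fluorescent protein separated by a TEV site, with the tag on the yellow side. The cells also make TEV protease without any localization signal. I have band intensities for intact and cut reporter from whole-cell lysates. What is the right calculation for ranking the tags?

The customary calculation sets the cut fraction equal to k_cut/(k_cut + k_import), but it assumes that import ends all cutting. Peroxisomes admit folded proteins and whatever is bound to them, which probably includes TEV. Your bands may therefore understate import and flatten differences as large as tenfold.

Base the ranking on the red fragment's location, since it is stranded in the cytosol only when cutting comes first.

Keep the reporter level constant and titrate protease over two orders of magnitude, plus zero. In confocal images, expect yellow puncta everywhere and red puncta at zero protease. Compare tags at the same dose, chosen so that red is measurable in both compartments. Using the yellow puncta as masks, divide mean peroxisomal red by mean cytosolic red after subtracting background. This ratio, B, gives the approximate fraction imported before cutting, f = Bv/(Bv + 1 − v), where v is peroxisomal volume over cell volume, about 0.0085. Higher is better.

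Protease entry has not been observed directly, so back up the order with an independent enzyme sequestration assay.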